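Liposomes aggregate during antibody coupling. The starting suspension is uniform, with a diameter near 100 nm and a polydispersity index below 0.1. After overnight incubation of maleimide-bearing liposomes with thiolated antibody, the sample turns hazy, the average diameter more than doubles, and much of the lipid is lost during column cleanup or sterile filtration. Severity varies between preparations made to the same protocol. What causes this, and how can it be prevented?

The likeliest cause is crosslinking: antibodies carrying several thiols bridge liposomes, and variable thiolation explains the inconsistent batches.

Aim for one or two thiols per antibody, checked by Ellman's assay. Titrate Traut's reagent or SATA from a fivefold molar excess, deprotect if using SATA, desalt into buffer containing 2 mM EDTA, and couple immediately at pH 6.5 to 7.0. Use 0.5 to 1 mol% maleimide lipid within about 5 mol% total PEG lipid. Couple for two to four hours, then quench with 1 to 2 mM cysteine.

Antibody aggregation is the other candidate. Incubate thiolated antibody alone and with cysteine-quenched liposomes. If only the normal reaction aggregates, it is bridging. If antibody alone does, reduce its thiolation and concentration.

Should aggregation persist, use Fab' fragments or post-insert antibody conjugated to PEG lipid micelles.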